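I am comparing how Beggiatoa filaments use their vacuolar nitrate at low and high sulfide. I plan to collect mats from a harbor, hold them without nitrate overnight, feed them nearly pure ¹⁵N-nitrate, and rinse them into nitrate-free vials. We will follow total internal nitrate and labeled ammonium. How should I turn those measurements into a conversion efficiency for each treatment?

Add one measurement: the labeled share of the vacuolar nitrate when incubation begins. Harbor nitrate can outlast an overnight fast, so even pure tracer may end up heavily diluted inside the filaments.

Take three or more rinsed subsamples per batch, break them open by repeated freezing, and determine f, the ratio of ¹⁵N-nitrate to all nitrate. Divide the excess ¹⁵N-ammonium produced by f, then by the total internal nitrate used. Otherwise, a half-labeled store would hide half the ammonium and suggest a pathway that does not exist.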